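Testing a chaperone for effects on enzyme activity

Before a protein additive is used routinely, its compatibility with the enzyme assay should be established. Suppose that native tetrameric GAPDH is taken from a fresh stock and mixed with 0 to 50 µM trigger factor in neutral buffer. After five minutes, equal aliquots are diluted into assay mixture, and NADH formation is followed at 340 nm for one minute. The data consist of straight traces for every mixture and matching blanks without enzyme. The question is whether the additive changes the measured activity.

The enzyme in this experiment was never unfolded, so it enters the cuvette as an assembled, active tetramer. Ordinary initial rates are therefore the right measure.

Matters differ when an oligomer is refolded from denaturant with a reversibly binding chaperone. Nearly folded subunits may then remain bound, and rebinding delays their assembly in the assay. Early slopes undercount the recoverable enzyme, and one must record past the lag and use the steepest linear segment. Here there is no pool of refolding subunits waiting to assemble, and the straight traces agree with that.

Fit a line to the first minute of each trace and subtract the slope of its blank. Then calculate relative activity (%) = 100 × (corrected slope with trigger factor)/(corrected slope without trigger factor). Keep the enzyme amount, temperature and substrate concentrations identical, and plot relative activity against chaperone concentration with the scatter among replicates. A flat plot indicates no detectable effect over this range. A reproducible trend indicates that something in the chaperone preparation affects the measured activity.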